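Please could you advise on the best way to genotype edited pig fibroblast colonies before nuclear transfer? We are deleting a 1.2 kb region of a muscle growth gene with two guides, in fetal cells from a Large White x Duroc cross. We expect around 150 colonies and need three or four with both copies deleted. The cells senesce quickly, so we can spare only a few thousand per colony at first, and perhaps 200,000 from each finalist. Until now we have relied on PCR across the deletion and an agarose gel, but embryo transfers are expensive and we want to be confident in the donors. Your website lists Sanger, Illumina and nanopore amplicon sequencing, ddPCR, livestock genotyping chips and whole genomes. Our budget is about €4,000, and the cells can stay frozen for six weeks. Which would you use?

I would screen by PCR, then test about ten finalists by ddPCR, long nanopore amplicons and a pig genotyping chip. A lone deletion band is not enough, because the second allele may have lost a primer site through a larger deletion, leaving a damaged clone looking perfect.

For all 150 colonies, lyse the cells in about 20 µl of proteinase K buffer. Run your existing PCR plus a short one inside the deleted region, with parental and no-template controls. Keep colonies with the deletion band and no internal product, which excludes most heterozygotes, inversions and mixed colonies. Freeze them early, in several vials.

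Each finalist's 200,000 cells should give roughly 1 µg of DNA, enough for all three tests. Use ddPCR, at 20 to 50 ng per well, to confirm zero copies of the deleted region and two of each flank. Add a vector assay if you used plasmids. Sequence a 5 to 10 kb amplicon by nanopore to read the junctions, ideally spanning a SNP that is heterozygous in the parental cells. Two different junctions or both SNP alleles show that both chromosomes are represented.

Reserve 200 to 500 ng for the chip, and run the parental line alongside. Your cross provides plenty of heterozygous markers to reveal chromosome loss or long stretches of lost heterozygosity, including copy-neutral events that ddPCR misses.

This should fit €4,000 and six weeks with the tests run in parallel, but confirm the quote and chip turnaround first, as chips are often batched. If that is too slow, whole genomes at 20 to 30-fold coverage on the best three or four plus the parent are a good, dearer substitute, and preferable if you need off-target data. Sanger and short Illumina amplicons share your gel's blind spot.

Choose donors with both alleles accounted for, count chromosomes if cells allow, and use at least two independent clones, since cloning efficiency varies even between sound ones.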